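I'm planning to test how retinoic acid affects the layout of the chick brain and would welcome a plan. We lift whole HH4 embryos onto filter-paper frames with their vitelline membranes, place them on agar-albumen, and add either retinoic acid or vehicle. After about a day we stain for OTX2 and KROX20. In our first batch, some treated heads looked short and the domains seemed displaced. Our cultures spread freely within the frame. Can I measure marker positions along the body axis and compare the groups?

Yes, you can make that comparison with your present cultures.

Position is an unreliable guide in a related preparation, where the node and streak have been excised. That surgery divides the neural plate, and if the gap is left open with room to spread, the halves can collide and protrude backwards, placing OTX2 behind KROX20. Those explants need their cut edges brought together and a tight surrounding barrier of burns. You are culturing whole embryos, so the midline is continuous and that gap does not exist. Spreading within the frame is normal, and you have no need to add burns.

I would proceed as follows.

1. Stage the embryos carefully and assign them at random to treatment or vehicle within each batch. Starting stage affects both the response and which markers you will see.
2. Photograph each embryo to record its axis and condition.
3. Apply equal volumes with the same solvent concentration, protect the retinoic acid from light and incubate the groups together for about 24 hours.
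4. Record the final stage and somite number, then fix and stain both groups together for OTX2 and KROX20.
5. Image the embryos in the same orientation. With the treatment labels hidden, score the presence and order of the markers, then measure the length of the OTX2 domain and its distance from the first KROX20 stripe.
6. Report absolute distances as well as distances relative to head length, since shorter heads can change the ratios. Record missing domains as absent, and treat each embryo as one observation.
7. Repeat with independent batches of eggs, and compare treatment with vehicle within each batch.

The vehicle embryos should show OTX2 ahead of KROX20. A consistent difference in the treated group can be read as an effect of retinoic acid, with your final staging helping to distinguish altered patterning from general delay.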